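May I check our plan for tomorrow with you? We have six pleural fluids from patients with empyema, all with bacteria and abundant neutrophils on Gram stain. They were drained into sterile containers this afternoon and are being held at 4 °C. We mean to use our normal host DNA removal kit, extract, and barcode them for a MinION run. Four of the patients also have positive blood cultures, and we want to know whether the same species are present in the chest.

Your plan suits these specimens, so keep the host removal. The time to omit it is when you are extracting broth from a positive blood culture bottle. Incubation has then made most of the DNA microbial, leaving only about a 1.6-fold improvement to weigh against the chance of an impure library wrecking the run.

Your fluids went from the patient into the cold, with no growth step. Pus is dominated by neutrophil DNA even when bacteria are easy to see. If 98% of bases were human, for example, complete removal would give up to 1/(1−0.98), or fifty times, as much bacterial sequence. Deleting human reads later cannot recover that capacity.

Run the kit's selective lysis and nuclease steps as you normally do, carrying a negative control throughout. Extract the remaining cells, check concentration and purity, and choose a library protocol suited to the amount recovered. After sequencing, filter out residual human reads and compare your identifications with the blood isolates and routine pleural cultures. Start early, because fragile bacteria that lyse during storage will lose their DNA to the nuclease.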